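A variant of a filament-forming enzyme can match wild type in apparent oligomeric state, activity and allosteric activation, yet show no filaments on cryo-EM grids. This happens with P422L of human cystathionine beta-synthase. Without ligand, wild type forms filaments, while the variant gives only dimers and occasional tetramers. Reusing the wild-type workflow of filament tracing and helical reconstruction would miss the particles that are there. Be alert whenever a substitution lies at or near a contact between the filament's building blocks and your reason for expecting filaments is normal biochemistry.

Activity assays miss the loss because this enzyme's dimers catalyze and respond to the activator without forming filaments. Native gels catch some assembly defects, but a normal pattern does not establish that grids will show filaments. The substitution probably weakens contacts between neighboring dimers, although it could instead make a domain fragile enough that filaments fall apart during grid preparation.

Before committing to a workflow, screen the variant beside wild type at the same concentration and in the same buffer, taking a few cryo-EM micrographs under the planned collection conditions. Do this with and without ligand, watching for precipitation. Ligand changes the outcome: with activator, P422L stays mostly dimers and tetramers but gains some short filaments, while another interface variant, Q526K, precipitates.

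If only wild type shows filaments, the first thing to try is single-particle picking of the free building block. Blob-pick at its dimensions, with a box about 1.5–2 times its longest axis. Add a larger pick for pairs of blocks, and impose no helical symmetry.

Mapping the substitution onto the filament structure and measuring thermal stability beside wild type are workable ways to look for warning signs, but they do not replace imaging. P422L unfolds at a lower temperature than wild type, and variants engineered to form dimers are also less heat-stable. Position alone does not predict filament loss, since Q526K still forms filaments without ligand.

This hidden loss is known for one variant of one enzyme, and even that variant does not always look normal: it can run faster than wild type on native gels and have higher basal activity. Run the same screen for interface variants of other filament-forming enzymes, especially when stability is reduced or catalysis does not require filaments. Keep filament tracing where the variant's own cryo-EM images show filaments, and start with single-particle picking where free building blocks dominate, however normal the biochemistry looks.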